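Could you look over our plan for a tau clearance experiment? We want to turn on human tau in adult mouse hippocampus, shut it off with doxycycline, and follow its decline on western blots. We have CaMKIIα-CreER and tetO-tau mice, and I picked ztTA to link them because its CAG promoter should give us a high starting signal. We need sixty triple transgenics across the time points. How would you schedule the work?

First establish that this cross makes any human tau. Despite its promoter, ztTA can leave tetO-APP silent with neuronal CreER, whereas ROSA-LNL-tTA roughly doubles or triples total APP. Start with ROSA-LNL-tTA, although the evidence is narrow and tau may behave differently. Induce about four triples at eight weeks and harvest at ten. Blot with a human-specific tau antibody alongside positive lysate, untreated triples and genotype controls. Breed the sixty only after seeing a band strong enough to follow. If it is absent, check stop excision and tTA transcripts, or switch converters.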